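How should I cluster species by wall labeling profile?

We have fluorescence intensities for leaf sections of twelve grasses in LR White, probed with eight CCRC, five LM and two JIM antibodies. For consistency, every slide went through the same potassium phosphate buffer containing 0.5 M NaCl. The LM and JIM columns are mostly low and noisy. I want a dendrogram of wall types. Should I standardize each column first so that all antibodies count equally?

Go back to the bench before scaling anything. Half-molar salt suits CCRC antibodies but can make LM and JIM binding weak or irregular. Standardizing could give seven columns of handling noise the same weight as your real signal, and the tree would reflect it.

Take serial sections from a few species and label replicates at 0.1 M and 0.5 M NaCl, both in 10 mM potassium phosphate, pH 7.2. The assigned buffer must be used for **every wash and the anti-rat secondary dilution**. Match lots, dilutions, times and camera settings. At each concentration, add a tissue known to carry the epitope, plus sections without primary to reveal extra background. Check each antibody, because some may be unaffected and the evidence is only one lab's observation in Arabidopsis.

Where specific signal improves, remeasure that column for all twelve grasses at 0.1 M. Never mix buffers within a column. Suspect the antibody stocks if positive tissue is weak both ways. Your CCRC columns can stay. Then scale and cluster, describing the result as similarity in accessible epitopes.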